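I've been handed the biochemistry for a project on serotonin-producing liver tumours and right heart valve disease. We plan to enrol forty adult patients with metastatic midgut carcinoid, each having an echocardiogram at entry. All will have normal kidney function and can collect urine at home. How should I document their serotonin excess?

The obvious candidate is urinary 5-HIAA, which lies downstream of what I care about. Such readouts fail when the intervening step doesn't follow, as when stem-cell-derived heart cells turn on enlargement genes without visibly growing. In tumour-bearing mice, 5-HIAA can stay nearly flat despite valve remodelling, possibly because serotonin is diverted to glucuronidation. Reports vary, so with mice I'd check it against urinary serotonin.

But that failure needs the surplus to escape conversion, and my subjects are people. Humans clear serotonin mainly through monoamine oxidase to 5-HIAA, the established marker for this disease.

I'll order standard 24-hour urinary 5-HIAA, give out the usual food and medication instructions, and use the clinical laboratory's reference range.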